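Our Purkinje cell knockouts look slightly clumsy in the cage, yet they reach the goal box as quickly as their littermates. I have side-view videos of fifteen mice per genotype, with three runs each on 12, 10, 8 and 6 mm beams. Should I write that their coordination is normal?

Not yet, because your knockouts could be crawling at walking speed. Rescore the coded videos, calling each run a walk (stepping on top, belly clear), a crawl (belly down or sides gripped) or a failure (fall, jump or rescue). Calculate each mouse's walks over total attempts. Compare that fraction between genotypes, followed by times and slips split by style, at every diameter, since only the intermediate beams or the 6 mm one may separate them. Other labs' experience varies, so time your own crawls against walks on a shared beam.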